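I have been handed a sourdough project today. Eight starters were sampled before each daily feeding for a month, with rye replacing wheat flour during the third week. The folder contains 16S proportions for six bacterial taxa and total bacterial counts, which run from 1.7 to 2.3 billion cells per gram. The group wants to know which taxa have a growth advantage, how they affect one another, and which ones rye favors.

The usual first move is a log-ratio Lotka-Volterra fit, ridge-regressing Δlog(pᵢ/p_D)/Δt on preceding proportions and a rye indicator, with D a steady, ever-present taxon. Can I read its intercepts as growth advantages? They can lose all agreement with absolute fits when total load swings widely, even while interactions and perturbation effects hold up. The warning is a variance of totals divided by their mean near or above 1. My counts cap that around 0.02, so I will fit as usual and report all three parameter classes as differences from D.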